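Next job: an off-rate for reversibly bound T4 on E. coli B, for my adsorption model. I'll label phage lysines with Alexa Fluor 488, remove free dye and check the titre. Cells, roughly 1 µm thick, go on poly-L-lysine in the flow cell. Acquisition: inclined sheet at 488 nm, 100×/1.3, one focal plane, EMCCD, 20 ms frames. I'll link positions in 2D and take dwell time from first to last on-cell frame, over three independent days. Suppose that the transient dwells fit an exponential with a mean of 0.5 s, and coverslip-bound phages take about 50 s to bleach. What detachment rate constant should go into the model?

An exponential with a mean of 0.5 s gives a disappearance rate of 2 s⁻¹. This is the off-rate provided that tracks end because phages leave.

Bleaching contributes about 1/50 s, or 0.02 s⁻¹, which is only 1% of the total.

Could a single focal plane cut tracks short? Bound phages would have to slip out of view within about half a second. Depth of field here is roughly 0.6–0.8 µm, so with focus at mid-cell, the top and bottom are only about 0.5 µm away. A phage carrying many dyes will blur there but should remain trackable, and the cell itself is immobilised. Any binding missed altogether lowers the event count without changing the lifetimes of those seen. A released phage, by contrast, diffuses roughly 0.4 µm per axis each frame and soon clears the cell. With 25 frames in an average dwell, that ending is adequately resolved.

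The direct reading holds. Enter **k_off ≈ 2 s⁻¹**, with uncertainty taken from the spread among the three daily fits.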